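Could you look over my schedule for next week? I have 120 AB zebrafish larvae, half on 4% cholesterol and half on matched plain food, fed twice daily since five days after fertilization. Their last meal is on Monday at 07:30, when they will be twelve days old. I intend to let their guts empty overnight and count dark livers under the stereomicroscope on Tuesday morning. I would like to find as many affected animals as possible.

Count on Wednesday instead. Opacity builds over about 48 hours without food, and a one-day fast is little better than none, so Tuesday could cost you roughly a quarter of your responders.

Move both groups into clean, food-free water at 09:30 on Monday, feed nothing further, and image them under anesthesia at 09:30 on Wednesday with fixed settings. Check that the controls remain clear, since starvation alone can cause fatty liver. Evidence for the exact timing is modest, so follow a few individuals daily. Report the result as fasting-associated steatosis at 48 hours.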